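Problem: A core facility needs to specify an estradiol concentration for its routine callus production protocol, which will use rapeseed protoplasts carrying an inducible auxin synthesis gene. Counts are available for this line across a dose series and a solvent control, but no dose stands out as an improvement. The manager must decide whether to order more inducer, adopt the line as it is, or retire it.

Remedy: Compare the line with its wild-type parent before deciding. Expression without inducer may already supply all the useful auxin, a benefit that the line's own solvent control conceals. Plate both genotypes at equal density from three isolations, and compare callus efficiency under each matching treatment, including untreated, solvent and a low dose. Try dosing just before first division as well as at plating. If the uninduced line beats the parent and estradiol adds nothing, confirm with RT-qPCR and a second line, then write the protocol without inducer.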